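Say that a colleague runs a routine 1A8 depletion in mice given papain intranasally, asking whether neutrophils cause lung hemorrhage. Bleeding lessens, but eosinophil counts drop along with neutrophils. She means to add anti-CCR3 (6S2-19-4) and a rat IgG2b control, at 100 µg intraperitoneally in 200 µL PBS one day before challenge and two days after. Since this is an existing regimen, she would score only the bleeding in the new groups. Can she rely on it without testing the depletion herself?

No. The regimen is workable, but her conclusion depends on how completely it depletes in her mice. If it leaves more eosinophils than 1A8 does, unchanged bleeding could wrongly point to neutrophils. She should count both populations without using Ly6G, which eosinophils can carry, taking eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. For each antibody, percent loss is 100 × (1 − treated count / isotype count). Once anti-CCR3 is shown to spare neutrophils and at least match 1A8 for eosinophil loss, she can take unchanged bleeding as support for a neutrophil role.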